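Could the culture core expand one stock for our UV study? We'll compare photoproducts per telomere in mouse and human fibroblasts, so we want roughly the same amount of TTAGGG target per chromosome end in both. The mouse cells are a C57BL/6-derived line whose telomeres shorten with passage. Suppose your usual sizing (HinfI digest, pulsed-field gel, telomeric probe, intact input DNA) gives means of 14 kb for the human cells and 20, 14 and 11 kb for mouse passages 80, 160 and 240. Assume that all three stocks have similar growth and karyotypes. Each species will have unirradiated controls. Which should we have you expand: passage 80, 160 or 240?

Passage 160 matches your human cells on the gel, but the gel measures a restriction fragment, and you need to match the TTAGGG within it. Each fragment runs from the last HinfI site to the chromosome end, so it includes whatever adjacent DNA the enzyme leaves uncut.

Treating fragment size as telomere length became routine with human cells, where that extra DNA is typically a few kilobases and is similar enough between samples to cancel out. In ordinary laboratory mice, the telomeres are so long that the extra matters relatively little. Neither convenience applies here. Mouse chromosome ends have different neighboring sequences, including repetitive DNA that can be poor in restriction sites, and your line has shortened enough for that DNA to be a substantial share of each fragment.

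Suppose, for illustration, that the human fragments carry 3 kb of it, leaving 11 kb of repeats. If the mouse fragments also carry 3 kb, passage 160 matches. If they carry 8 kb, passage 160 has only 6 kb of repeats, and passage 80, with 12 kb, is much closer. The choice flips once the mouse excess over human passes about 3 kb. I think a larger mouse contribution is a real risk, but these means cannot tell us its size. Passage 240 would win only if the human fragments carried appreciably more.

Intact input and pulsed-field separation make degradation and poor resolution unlikely explanations for the sizes, and similar growth and karyotypes give no other reason to prefer a stock. Your unirradiated controls remove background, but cannot correct for unequal target, which could masquerade as a species difference in UV damage.

Before ordering the expansion, have the three mouse stocks and the human cells compared in one batch of quantitative metaphase FISH with a telomeric PNA probe, whose signal tracks repeat content per end. We would then expand the passage closest to the human mean: 80 if the gel has substantially overstated the mouse repeats, and 160 only if its apparent match holds.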